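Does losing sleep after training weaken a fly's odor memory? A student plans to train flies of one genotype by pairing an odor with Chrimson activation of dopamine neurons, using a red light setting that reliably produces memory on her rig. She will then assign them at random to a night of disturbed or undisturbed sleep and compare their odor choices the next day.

Keep the established light setting for both groups.

**When would several intensities be needed?** They are needed before dismissing a neuron's role or assigning its valence. In some fly mushroom body output neurons, one dose misses learning effects, and activation effects on light preference reverse with brightness.

**Why is one enough here?** Light only supplies training that is already known to work. The groups differ solely in what happens afterward, and the conclusion concerns sleep.

**How should she proceed?** She should record the light settings, train everyone identically, and compare memory scores as planned.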